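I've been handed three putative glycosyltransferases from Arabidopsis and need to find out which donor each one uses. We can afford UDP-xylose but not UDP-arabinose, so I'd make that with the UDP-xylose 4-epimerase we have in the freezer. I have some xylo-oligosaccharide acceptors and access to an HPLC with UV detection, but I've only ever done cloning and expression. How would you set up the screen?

I'd test each enzyme with UDP-xylose alone and with the epimerase mixture, which contains roughly equal UDP-xylose and UDP-arabinopyranose. Remove the epimerase first, or it will keep interconverting the donors, so a transferase specific for one drains both.

1. Incubate 5 mM UDP-xylose with epimerase until the ratio stabilizes, following it at 262 nm by anion-exchange or ion-pair HPLC. Heat briefly and pass through a 10 kDa filter. Activity can survive filtration, so check that the filtrate cannot epimerize added UDP-xylose overnight. If it can, remove the enzyme by chloroform extraction and retest, checking that both donors survive.
2. Set up 25 µL reactions with 50 mM HEPES pH 7, 5 mM MgCl2, 1 mM MnCl2, 1 mM donor, 0.5 mM acceptor and 2 to 5 µg enzyme. Sample after 2 hours and overnight at 25 °C.
3. Include no-acceptor, no-donor and empty-vector controls.
4. Look for acceptor-dependent donor loss and UDP formation. Confirm transfer by labeling the oligosaccharides with 2-aminobenzamide, since they barely absorb UV, and running HILIC.

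Assign donors from the products, since both donor peaks shrinking does not prove that both are used. The same product in both reactions indicates xylose transfer, while a product seen only with the mixture indicates arabinose. Confirm by acid hydrolysis and sugar analysis, because their masses are identical.

Many plant arabinosyltransferases need UDP-arabinofuranose, which the epimerase cannot make, so retest negatives with a UDP-arabinopyranose mutase added. Also try UDP-glucuronic acid, longer acceptors and, if you used E. coli, a eukaryotic expression host.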